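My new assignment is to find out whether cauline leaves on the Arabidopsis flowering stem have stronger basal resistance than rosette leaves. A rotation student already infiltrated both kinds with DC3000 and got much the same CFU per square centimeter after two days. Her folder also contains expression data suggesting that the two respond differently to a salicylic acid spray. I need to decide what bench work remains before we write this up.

A bacterial count reflects both the leaf's defenses and the strain's ability to disable them. DC3000 brings coronatine, which turns down salicylic acid responses. This is the probable reason its growth can be level across young and mature rosette leaves, whereas a mutant lacking coronatine does better in young ones. Our matching counts could conceal something similar.

I'll therefore request an existing cor− line and treat it as the deciding comparison, keeping the parent in every run. Both go in by syringe, separately, at OD600 0.0002 in 10 mM MgCl₂, with each plant contributing both leaf types. Once day-zero counts agree, I need eight 48-hour samples per group, four leaves' discs apiece, and three independent runs.

My statistic is rosette minus cauline mean log₁₀ CFU/cm², with an interval for each strain and a leaf type × strain test. If only cor− gives a positive value, cauline leaves have protection that wild type overwhelms. I should match developmental stage too, or I may just be measuring age.

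Support for masking is mixed, so I must see it in these tissues before claiming it.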